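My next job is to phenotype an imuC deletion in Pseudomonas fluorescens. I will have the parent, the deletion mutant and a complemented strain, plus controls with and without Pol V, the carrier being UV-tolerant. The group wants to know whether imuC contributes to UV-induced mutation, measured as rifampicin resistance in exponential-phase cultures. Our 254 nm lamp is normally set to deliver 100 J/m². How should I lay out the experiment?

Most people would put all three strains under the lamp at its usual setting and see whether the deletion loses the response. But in this species, 100 J/m² can flatten the parent's response too. I would then be comparing three negatives and might wrongly dismiss imuC, reassured by a tolerant control that still responded. Mutagenesis missed in this way can reach severalfold to tens of times background at 5 J/m².

Here is my layout. I'll start at least three independent cultures of every strain, controls included, in M9 with glucose and casamino acids at 30°C. At an OD580 of 0.6 to 0.8, each will supply three 11 ml samples in 100-mm dishes, receiving 0, 5 or 100 J/m².

Right after exposure I'll take viable counts to measure survival. Then 1.6 ml of each sample goes on the shaker overnight at 180 rpm. Next morning I'll take viable counts again and put 500 μl on LB plates containing 100 μg/ml rifampicin, with 100 μl plates in case of crowding. Those get counted at 72 hours.

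After converting both counts to cells per milliliter, I'll divide resistant by viable. Each irradiated frequency over its own zero-dose frequency gives the fold induction.

I must read the parent first. If it responds at neither dose and the controls behave, I'll try more doses, as its best one could lie elsewhere. If it does respond, I can ask whether deletion reduces the response and complementation restores it. I'll also check the genome for rulAB, since these plates cannot tell me whether Pol V is present.

I will judge imuC only at a dose where the parent clearly responds, and 5 J/m² goes into the very first run.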